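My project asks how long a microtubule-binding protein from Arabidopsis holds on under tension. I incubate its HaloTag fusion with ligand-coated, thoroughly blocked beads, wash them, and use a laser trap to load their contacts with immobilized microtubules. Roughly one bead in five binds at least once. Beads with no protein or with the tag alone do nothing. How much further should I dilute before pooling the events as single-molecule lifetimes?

First establish which beads deserve to be counted. Despite covalent chemistry, some may bind just once, probably because adsorbed fusion protein is pulled off the blocking layer. They inflate activity and can give falsely brief lifetimes. Neither of your controls contains the microtubule-binding domain, so neither can expose this.

1. Make a parallel batch lacking only the HaloTag ligand. Block it, add the full fusion, wash and assay as before. The evidence for this artifact is qualitative and comes from one actin-binding protein, so this batch is your own test.

2. Require at least two separate loaded events per active bead. If ligand-free beads qualify, wash better or raise the threshold. Report one-time binders separately, retaining them in the denominator and dropping their lifetimes.

3. Measure the event rate k on repeat binders, and maintain microtubule contact for T = 6/k. The chance of missing a real molecule, exp(−kT)(1 + kT), is then below 2%.

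4. Adjust the protein concentration until about 10% qualify. Collect tens of events from each, and pool only beads that always detach in one step.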